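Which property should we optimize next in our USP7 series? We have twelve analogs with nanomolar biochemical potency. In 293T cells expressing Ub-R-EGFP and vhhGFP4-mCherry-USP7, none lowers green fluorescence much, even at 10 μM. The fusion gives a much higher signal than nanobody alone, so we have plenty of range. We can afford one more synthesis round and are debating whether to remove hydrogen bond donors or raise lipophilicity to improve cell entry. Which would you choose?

Best answer: Hold off on both, because your compounds may already be getting in. USP7 anchored by unmodified vhhGFP4 can preserve this reporter almost fully without catalysis. Nanobody alone underestimates that background, so your apparent range may be mostly beyond any inhibitor's reach.

Make the same fusion with catalytically dead USP7 and compare EGFP at matched mCherry. If it is nearly as bright as the active version, subtracting it will leave almost nothing to measure. You need a looser tether.

Introduce R35Q into the nanobody, at the arginine immediately before the conserved framework 2 tryptophan. Expect background stabilization to drop sharply while you keep about half the active rescue. Repeat the comparison with active, dead and enzyme-free constructs. E103Q is an alternative, but combining the two loses useful recruitment. This behavior is established for truncated enzymes in 293T cells, so verify your own construct.

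Once FT671 clearly dims the active fusion, retest your analogs as 16–24 hour dilution series in stable pools. Base your synthesis on those IC50 values, and investigate permeability for compounds that remain weak.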